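When a signal needs something beyond the activity being measured, real activity can go unrecorded.

Saturation-transfer NMR shows which parts of a sugar touch a protein, provided that their spectral lines stay sharp. A central contact can broaden until it vanishes, probably through exchange between bound and free states, while its neighbors report normally.

Likewise, a mild vaccine virus is often counted by the damage it does to cultured cells. Some cell lines become infected with barely visible change, and give falsely low counts. Both methods overlook whatever fails their second requirement.

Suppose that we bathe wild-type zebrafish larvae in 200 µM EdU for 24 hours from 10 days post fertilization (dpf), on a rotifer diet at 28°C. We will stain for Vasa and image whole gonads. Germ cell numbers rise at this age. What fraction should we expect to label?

Here too there is a second requirement, and cells that fail it will look idle. Division corresponds to contact or infection, and incorporating the analog to sharp lines or visible damage. It happens that larval germ cells can show no EdU at all while most neighboring somatic cells label, possibly through poor incorporation. Laboratories report mixed results, so check your own wild types, and accept no somatic signal as validation.

Stain siblings for phospho-histone H3, which needs no uptake, using tyramide amplification and Vasa. Score every germ cell with nucleus-wide signal, including those short of metaphase. Expect roughly half or more at 10 dpf, as a relative index. Count germ cells every two days from 8 to 14 dpf. If numbers climb while EdU stays blank, the assay has failed.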